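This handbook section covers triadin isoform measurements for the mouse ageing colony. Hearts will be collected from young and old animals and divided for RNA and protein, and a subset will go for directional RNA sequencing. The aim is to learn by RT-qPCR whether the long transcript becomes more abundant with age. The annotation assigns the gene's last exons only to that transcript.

Do not rely on those last exons. Mouse heart also splices them into a noncoding sense RNA that begins beside the gene's internal antisense promoter, so even junction-spanning primers there count both RNAs.

1. Mark the short isoform's terminal exon and the antisense promoter, using accessibility, H3K4me3 and H3K27ac tracks. These landmarks govern primer placement.
2. Search the directional reads at each age for a sense first exon beside the promoter. Splices out to later exons, with none arriving from earlier ones, mean that the later exons are shared.
3. Run a western blot, because those exons give reads even when long protein is undetectable.
4. Try bridging the promoter, with the forward primer in an earlier exon and the reverse in a later exon missing from the short isoform. The internal RNA lacks the forward site.

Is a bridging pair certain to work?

No. Its design excludes the internal RNA, but its performance has to be tested.

5. Compare tissue that makes long triadin protein with heart that has the internal RNA and no long protein. A useful pair should clearly distinguish them.

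Compare ages only once the pair is validated, and report the blot alongside it.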